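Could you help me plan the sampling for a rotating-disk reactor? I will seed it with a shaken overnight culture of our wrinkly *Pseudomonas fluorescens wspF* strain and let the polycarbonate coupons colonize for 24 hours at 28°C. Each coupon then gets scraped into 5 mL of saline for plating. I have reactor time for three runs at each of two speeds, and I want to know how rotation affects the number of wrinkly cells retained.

Build the sampling around two counts, smooth and wrinkly, taken from both seed and coupons. Your seed may already contain many smooth descendants that have shed the expense of excess matrix, and growing on a surface will not reliably exclude them. Equal totals at two speeds could therefore conceal different wrinkly numbers.

1. Seed each run from its own wrinkly colony, with no additional liquid transfers.
2. Break up aggregates, check viability, and plate the seed as you inoculate.
3. Disperse and plate the scrapings. Classify colonies beside an equally old plate of the ancestor.
4. Multiply each class's count by the dilution factor and by 5 mL / plated volume in mL to obtain CFU per coupon.
5. Compare wrinkly CFU between speeds, showing totals and the smooth share of each seed and harvest alongside.

A smooth share near a third would be unsurprising, although that expectation comes from limited bead work and your reactor may differ. Interpret the result as retention within a mixture, because the two types may compete or stick together.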